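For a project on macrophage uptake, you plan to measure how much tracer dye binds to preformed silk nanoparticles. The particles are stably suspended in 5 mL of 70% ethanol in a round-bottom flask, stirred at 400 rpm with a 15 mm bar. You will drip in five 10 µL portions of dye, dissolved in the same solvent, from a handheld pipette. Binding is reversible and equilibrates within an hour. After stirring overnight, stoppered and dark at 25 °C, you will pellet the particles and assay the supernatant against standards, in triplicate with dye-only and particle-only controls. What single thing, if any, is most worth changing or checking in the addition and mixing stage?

The five portions total 50 µL, or 1% of the suspension volume. Because the dye arrives in the same solvent, there is no local change in ethanol content to precipitate it or destabilise the silk, and the small dilution is shared by the dye-only control.

Each drop briefly exposes nearby particles to concentrated dye, since the stock is about a hundred times the final concentration. However, a 15 mm bar at 400 rpm mixes 5 mL within seconds. Uneven initial loading would matter if binding were irreversible, but here it equilibrates within an hour, and overnight stirring allows more than ten times that long. Drop position, spacing and addition rate should therefore leave no trace in the endpoint.

An error in the total dose would persist, and aqueous ethanol is somewhat harder to pipette than water. An error of a few tenths of a microlitre per portion amounts to a few percent, though, and its random part tends to average down over five additions. The dye-only controls capture any consistent delivery bias and reveal losses to the glass, while the triplicates show the remaining scatter. Evaporation during a minute or so with the neck open should be tiny beside 5 mL, and the flask is then stoppered and dark. Stirring at this speed is also unlikely to aggregate particles already stably suspended under those conditions.

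Nothing in the addition and mixing stage poses an appreciable risk to the binding measurement, so the procedure can go ahead as written.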